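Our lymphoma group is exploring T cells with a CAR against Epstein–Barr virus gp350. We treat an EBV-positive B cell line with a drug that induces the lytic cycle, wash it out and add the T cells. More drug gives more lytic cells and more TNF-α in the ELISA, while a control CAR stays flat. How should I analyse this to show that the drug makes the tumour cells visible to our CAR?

A cytokine concentration records T cell activation without identifying what carried the antigen. Lytic cells can shed virions bearing gp350, so more drug may simply supply more particles that trigger your CAR. The control CAR would stay flat regardless, and no reanalysis of this ELISA can separate the explanations.

Whether a given CAR responds to particles has to be tested. Incubate 50,000 T cells for 24 hours with purified virions and no B cells, starting with zero and 0.5–8 infectious units per cell. Compare gp350 CAR, control CAR and non-transduced cells, and confirm responsiveness with anti-CD3/CD28. Virus-induced TNF-α from the gp350 CAR alone indicates particle recognition.

Use qPCR to measure released virus at each drug concentration. If virion-only wells give comparable TNF-α at the same genome count, particles could account for your result. The difference is no measure of cell recognition, because the two stimuli need not add up.

To call the tumour cells visible, show gp350 on intact induced cells and CAR-specific lysis beyond the death caused by induction. Otherwise, attribute the TNF-α to antigen on cells, virions or both.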